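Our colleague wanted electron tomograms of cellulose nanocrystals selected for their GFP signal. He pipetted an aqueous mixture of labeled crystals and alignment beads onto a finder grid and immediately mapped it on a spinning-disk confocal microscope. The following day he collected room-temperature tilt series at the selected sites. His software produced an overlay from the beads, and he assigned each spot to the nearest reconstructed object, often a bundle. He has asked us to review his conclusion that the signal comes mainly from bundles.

The conclusion does not yet follow, because the specimen dried between the map and the tomograms. Crystals that were separate under the confocal may have been swept together overnight. The nearest bundle need not have existed when the light was recorded. Beads align the overall frames, but say nothing about the path each crystal took.

Changing the order will not help. Electron exposure damages the sample, and drying ahead of the confocal session greatly weakens GFP. He should repeat the experiment with the crystals held in gelatin from the outset, which keeps them dispersed, luminous and stationary while still visible to electrons.

1. Adjust the labeled stock to 0.002 mg/mL.
2. Combine equal masses of stock and 2% gelatin, roughly 50 µL each, to reach 1% gelatin. This is the essential change.
3. Incubate at 45 °C for 15 minutes and allow the tube to return to room temperature.
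4. Put 5 µL on a Formvar/carbon finder grid, wait 2 minutes and blot away the surplus.
5. Map the fluorescence without delay using an air objective. Save the landmarks and select targets away from the bars, which can contribute background.
6. Let the grid dry and return to those targets in the electron microscope. Skip all rinses and stains, since added liquid could release the crystals.

He should accept an assignment only when the surrounding constellation also agrees, and then use the electron image to distinguish a single rod from a bundle. Crowded spots call for fewer crystals, and weak contrast calls for more thorough blotting. He also needs a gelatin-only blank and, for dimensions, a negatively stained grid without gelatin.

Support for this preparation is modest and comes from widefield imaging with conventional TEM. He should therefore try one grid first, comparing overview images before and after a tilt series to see whether the film tolerates the longer exposure.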